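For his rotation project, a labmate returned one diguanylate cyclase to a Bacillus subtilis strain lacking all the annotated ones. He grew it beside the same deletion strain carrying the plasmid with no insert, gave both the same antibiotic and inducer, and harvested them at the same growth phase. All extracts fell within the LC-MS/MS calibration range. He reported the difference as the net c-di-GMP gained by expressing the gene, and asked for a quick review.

Each reading reflects the host's remaining c-di-GMP plus the effect of whatever is expressed. Trouble arises when a dead cyclase serves as the reference, since it can suppress a pool supplied by leftover sources, including pseudogenes. Reports of this are mixed, so anyone using such a mutant should check it against empty vector.

His reference plasmid has no insert, so it makes no dead protein and already captures any remaining pool. The subtraction stands. He should report the active mean minus the reference mean, with its confidence interval.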